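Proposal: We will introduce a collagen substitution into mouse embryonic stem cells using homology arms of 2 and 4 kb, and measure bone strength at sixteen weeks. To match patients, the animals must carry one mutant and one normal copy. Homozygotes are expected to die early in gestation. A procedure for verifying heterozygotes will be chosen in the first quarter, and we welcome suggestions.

Review: The claim concerns a number of copies, while the customary checks all ask whether certain pieces are present. Whenever every test is indifferent to the same alternative, a unanimous result leaves that alternative standing. Yeast geneticists can collect three classic signs of a weak cell wall from a mutant whose real trouble is glycerol retention, and only a different kind of measurement tells them so.

The alternative here is a tandem duplication that outruns the probed fragments and keeps a normal copy next to the mutant. Heterozygotes would look perfect, but might make less mutant collagen than intended, leading the applicants to underrate its effect on bone.

The proposal should state that correct 5′, 3′ and internal Southern fragments, even with a mixed sequencing peak, do not establish replacement. As homozygotes may be unobtainable, I recommend measuring dosage. Quantify the normal band against wild-type DNA, correcting for loading. It should be half strength after clean replacement and full strength if a normal copy remains. Support this with quantitative PCR, expecting two total copies rather than three, and do not rely on sequencing peak heights. Any abnormal result should prompt genome sequencing before the bone cohort is bred.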